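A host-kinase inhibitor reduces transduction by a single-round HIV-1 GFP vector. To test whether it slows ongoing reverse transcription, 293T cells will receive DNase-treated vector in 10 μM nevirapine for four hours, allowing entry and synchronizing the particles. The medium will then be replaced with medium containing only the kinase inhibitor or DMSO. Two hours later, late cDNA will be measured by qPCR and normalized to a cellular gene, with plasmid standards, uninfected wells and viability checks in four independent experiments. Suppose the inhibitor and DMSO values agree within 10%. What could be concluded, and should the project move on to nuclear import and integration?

The qPCR counts copies of a late viral sequence present at one moment, per cell. The project wants a rate of synthesis during the two hours of inhibitor exposure. Those correspond only if reverse transcription resumes when the medium is changed, and if most of the measured copies are made afterward.

The plasmid standards establish that the assay is quantitative, the cellular gene corrects for DNA input, and the viability checks address toxicity. Uninfected wells exclude contaminated reagents and cellular background, but they never receive vector, so they say nothing about DNA arriving with it. DNase reduces plasmid carryover without guaranteeing its removal, and any cDNA that escaped the block would also be shared by both arms.

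So I have no evidence that the DMSO wells make anything during the window. Nevirapine binds reversibly, but 10 μM is far above its inhibitory concentration, and a single medium replacement leaves drug in the residual liquid and the cells. Even one percent carryover is 100 nM, around the range where it inhibits. Late products also require both strand transfers and ordinarily accumulate over several hours, so two hours could be too early even after a clean release. Both arms might then contain the same background and agree closely in all four experiments. Finishing too quickly seems much less likely, and the reduced GFP signal cannot settle the matter because it reflects every step through expression.

Agreement within 10% would thus show only that late-sequence DNA was similar at that time, and I would not move on to import and integration on that basis. I would repeat the experiment with thorough washes at release, and sample at zero, two, four and eight hours alongside wells kept in nevirapine. If DMSO values rise clearly above the starting and blocked values and the inhibitor follows the same curve, move on. If the inhibitor lags, stay with reverse transcription. If DMSO does not rise, the release needs fixing before the comparison means anything.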